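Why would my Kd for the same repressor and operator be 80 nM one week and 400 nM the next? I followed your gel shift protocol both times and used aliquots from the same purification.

My best bet is that less of your protein was active the second week. A Kd calculated from total protein rises as the active fraction falls, and aliquots from one purification can differ through refreezing, time on ice or losses during dilution. Thaw an untouched aliquot, spin it cold for ten minutes, remeasure the concentration, and dilute just before use in low-binding tubes with 0.1 mg/mL BSA.

If the protein was handled identically, consider these next:

- The binding mix may have changed. Extra salt or competitor DNA can easily weaken apparent binding fivefold, so use one batch of buffer and equalize the storage buffer across lanes.
- The complex may have dissociated in a warmer or longer run, which often leaves a smear between the bands. Run cold and briefly, and quantify the loss of free probe.
- The probe concentration may have differed, which matters as it approaches the Kd. Keep it at 5 nM or below.

To tell these apart, titrate a fresh aliquot beside the leftover 400 nM one, using the same reagents, gel tank and 30 minute incubation. If only the fresh one gives 80 nM, handling is responsible. If both do, suspect that week's mix or run. If both are weak, remake the buffer and probe, then measure the active fraction by titrating against about 2 µM operator before repurifying. Report the Kd from three independent titrations.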